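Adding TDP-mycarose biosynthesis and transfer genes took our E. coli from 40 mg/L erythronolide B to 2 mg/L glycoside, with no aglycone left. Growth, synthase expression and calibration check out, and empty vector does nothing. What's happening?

My best bet is that the sugar pathway is suppressing aglycone production, since molar output is down to about 4%. Sugar supply can still limit titre with no erythronolide B left, though why is unclear. First delete rmlC, wecDE and vioAB where present, since they drain mycarose's precursor, TDP-4-keto-6-deoxy-D-glucose. Keep rmlA and rmlB, which make it. The gain is uncertain for mycarose, so compare titres with the parent in triplicate.

Meanwhile, feed erythronolide B to the induced strain, alongside a cell-free control, and follow it by LC-MS.

- If it becomes the expected glycoside, check aglycone supply. Accumulated 6-deoxyerythronolide B in unfed cultures implicates EryF, so raise its expression. Otherwise, suspect precursor supply or synthase activation. Try extra sugar gene copies after the deletions, as weakening expression can lower titre.
- If it disappears without matching product, look for other glycosides by full scan, extracting pellet and broth separately. Incompletely processed sugars call for rebalancing the mycarose enzymes.
- If glycoside appears and then falls, or survives extraction poorly, harvest earlier and keep the workup neutral, because mycarose is acid labile.

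Failing that, split aglycone production and glycosylation between two strains.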